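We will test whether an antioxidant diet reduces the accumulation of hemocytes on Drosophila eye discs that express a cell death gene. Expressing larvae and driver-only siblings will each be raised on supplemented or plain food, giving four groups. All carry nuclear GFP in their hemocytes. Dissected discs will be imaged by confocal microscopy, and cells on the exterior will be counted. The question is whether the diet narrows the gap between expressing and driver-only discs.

Rationale. We will establish the washing conditions before testing the diet, because they decide which hemocytes remain to be counted. Preserving every cell would retain a large, unpredictable number of bystanders. Aggressive washing would clear responders as well. Driver-only discs are expected to lose proportionally more cells, and we will not correct for this, since differential retention is the readout.

Preparation. Discs will spend 30 minutes in 4% paraformaldehyde at room temperature. Each wash will last 10 minutes, in PBS plus 0.1% Tween-20, on a gently turning rotator. Static soaks will not be substituted. GFP will be imaged directly. Should antibodies become necessary, all washes and agitated incubations before mounting will be logged, and the results checked against reporter-only preparations.

Calibration. Driver-only discs, expressing discs and a known recruiting Myc mosaic will be sampled at every wash number from zero through five, and after any complete stain. From the plotted counts, we will pick a point at which driver-only discs reliably carry few cells while the mosaic retains clearly more. Three or four washes is our starting expectation.

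Main comparison. New larvae from all four groups will be processed under that single protocol, alongside the positive control, and scored blind. We will estimate the interaction between diet and genotype, accounting for larva and batch.

Checks. An absent gap will not be credited to the diet until it is compared with the calibration. Abundant, scattered cells on controls would suggest inadequate washing, and stripped positive controls would suggest excess. We will also measure nuclear areas, including on unwashed discs, as an indicator of spreading that requires no cell loss.

Reporting and limits. Results will be given as wash-resistant hemocytes per disc, with wash count, length and agitation. They will not directly measure adhesion or total contact in vivo. Support comes mainly from cell competition and is inconsistent across labs, so we will proceed only if our calibration shows a usable separation.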